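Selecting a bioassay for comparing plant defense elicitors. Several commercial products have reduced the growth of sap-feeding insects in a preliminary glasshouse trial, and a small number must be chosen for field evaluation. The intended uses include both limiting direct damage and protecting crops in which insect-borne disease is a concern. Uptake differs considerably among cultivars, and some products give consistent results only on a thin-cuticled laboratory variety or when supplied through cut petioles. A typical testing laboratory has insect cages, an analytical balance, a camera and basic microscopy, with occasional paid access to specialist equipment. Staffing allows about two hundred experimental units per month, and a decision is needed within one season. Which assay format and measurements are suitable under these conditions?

Use a caged, whole-plant, no-choice population assay on the intended commercial cultivars, with products applied as they would be in the field, then test the finalists for pathogen transmission. Cut petioles and the thin-cuticled variety bypass the uptake barrier, so keep them for explaining failures.

In the first month, six products, an untreated control and a standard insecticide on three cultivars with eight replicates would take 192 plants. Choose cultivars spanning the uptake range, randomise in blocks, and use label rates and adjuvants, including any shared adjuvant in the control. About three days after treatment, add five age-matched adults. For aphids, count at 7 and 14 days, allowing longer for whiteflies or leafhoppers. Photograph damage and weigh dried shoots. Counts are preferable to individual insect weights, which are often too small for an analytical balance.

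In the second month, repeat with the best three, adding a challenge 10 to 14 days after spraying to assess persistence. Include uninfested treated and untreated plants, because elicitors can stunt growth.

Reserve the third month for transmission, since slower insect growth need not mean less disease. Nonpersistent viruses spread during brief probes, and a product that makes aphids restless can increase their spread. For these, release vectors among treated plants around an infected source, replicating whole cages. For phloem-limited pathogens, cage infective vectors on 30 to 40 plants per treatment for about two days. Aim for roughly half the controls becoming infected, and confirm by ELISA or PCR after three to four weeks. This will resolve only large differences.

Spend the specialist budget on those diagnostics first. Electrical penetration graphs can explain a finalist's effect but are too slow for screening. If pathogen work is impossible, settling and honeydew production are cheap indicators of feeding, though disease protection then remains unproven.

Advance the two or three products that work across cultivars without a growth penalty or increased transmission.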